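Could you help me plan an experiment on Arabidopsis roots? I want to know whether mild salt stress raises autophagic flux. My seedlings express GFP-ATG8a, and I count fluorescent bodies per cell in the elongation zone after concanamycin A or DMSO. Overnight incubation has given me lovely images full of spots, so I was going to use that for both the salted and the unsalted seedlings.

First obtain an atg5 or atg7 null line with the same reporter and background, and let it tell you when to stop the incubation. Concanamycin disturbs membrane traffic as well as vacuolar degradation, so some overnight spots may have nothing to do with autophagy. Wild-type images alone cannot settle that.

Sample both genotypes, with and without salt, at intervals from about an hour to overnight. Score them identically, check vacuolar neutralization with a pH-sensitive dye, and calculate Δ as mean spots with drug minus mean spots with DMSO. Aggregates already present in the null cancel in this subtraction.

Incubate at least until vacuoles are impaired and wild-type Δ is reliably positive. Stop before null Δ departs from zero, spots become uncountable or roots deteriorate, even if neutralization is unfinished. Use one time for both treatments, and verify there that the null's confidence interval excludes anything that could explain a salt effect. If nothing fits, adjust the dose.

Compare log2(drug mean/DMSO mean) across independent experiments as relative flux, reporting Δ and both means too.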